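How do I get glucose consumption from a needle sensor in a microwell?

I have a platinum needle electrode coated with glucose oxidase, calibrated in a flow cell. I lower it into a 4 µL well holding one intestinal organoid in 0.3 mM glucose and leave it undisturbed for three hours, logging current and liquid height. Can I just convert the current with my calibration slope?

Best answer: Only after checking. Your needle senses hydrogen peroxide, which can collect in still liquid and mask consumption. Some setups barely suffer, so test yours with an enzyme-free needle and organoid-free wells.

If peroxide contributes substantially, model it alongside glucose. Multiply background-subtracted current by the remaining volume fraction, then fit a·exp(−kP·t) + c·exp(−kt). Measure kP, peroxide clearance, in unstirred peroxide-only solution. The organoid's rate constant is roughly k − S/(F·V0), using calibration slope S, Faraday's constant F and starting volume V0. Validation is thin, so assay the leftover glucose too.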